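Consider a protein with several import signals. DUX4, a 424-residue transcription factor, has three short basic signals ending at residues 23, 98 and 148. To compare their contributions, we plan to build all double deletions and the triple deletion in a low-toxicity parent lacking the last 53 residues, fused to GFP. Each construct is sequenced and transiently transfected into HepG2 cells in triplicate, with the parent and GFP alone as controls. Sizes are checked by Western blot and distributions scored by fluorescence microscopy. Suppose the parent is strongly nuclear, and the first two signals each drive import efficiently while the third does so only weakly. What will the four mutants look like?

Each double deletion leaves one signal to work alone, and the triple deletion shows the baseline without any of them. Could losing the last 53 residues itself impair import? If that mattered here, the parent would be mislocalized, yet it is strongly nuclear. Every mutant also shares the truncation, so differences from the parent reflect the deleted signals. At roughly 65–70 kDa, the fusions diffuse through nuclear pores slowly, making their distributions sensitive to import strength, while GFP alone spreads throughout the cell.

The mutant lacking signals 2 and 3 keeps the efficient first signal and will be predominantly nuclear, much like the parent. The mutant lacking signals 1 and 3 will look similar, because the second signal also suffices. The mutant lacking signals 1 and 2 relies on the weak third signal, so it will show partial nuclear accumulation with obvious cytoplasmic fluorescence. The triple deletion will be the most cytoplasmic of the four, with any remaining nuclear signal reflecting slow entry and retention or import through another region.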